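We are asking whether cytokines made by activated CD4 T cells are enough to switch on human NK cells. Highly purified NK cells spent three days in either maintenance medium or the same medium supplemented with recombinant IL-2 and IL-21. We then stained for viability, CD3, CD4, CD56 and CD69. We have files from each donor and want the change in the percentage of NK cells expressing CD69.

A hasty verdict that these percentages need correcting for lost NK cells would reject a sound measurement. The usual CD3-negative, CD4-negative, CD56-positive gate is right here, as we can see by following how the percentage arises.

The cytometer reports whatever markers a cell carries at harvest. Suppose a gate excludes a fraction f of real NK cells. If P denotes the percentage expressing CD69, the whole population has this value:

P(all) = (1 − f) × P(retained) + f × P(excluded).

We report P(retained), so subtraction gives an error of f × [P(retained) − P(excluded)].

That error can matter when NK cells share a well with activated T cells. They can acquire CD3 during contact and stain dimly for CD4, making f substantial. In that design, you would label purified NK cells with a tracking dye before mixing and gate on the dye.

Here the stimulus was recombinant protein added to purified NK cells. No activated T cells were added to donate markers, so the loss from transfer is effectively zero, and so is the resulting error. Analyse the existing files as usual.

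1. Select cells by scatter, allowing for enlargement after stimulation, and keep live singlets.
2. Select CD3-negative, CD4-negative, CD56-positive events. This also removes any residual T cells that express CD56.
3. Set the CD69 boundary with a suitable control, such as a fluorescence-minus-one sample, and apply it consistently.
4. Divide the CD69-positive NK count by the total NK count in each well, and multiply by 100.
5. Subtract the maintenance value from the supplemented value for each donor, and report the paired differences.

These differences estimate how much the added cytokines change CD69 expression.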